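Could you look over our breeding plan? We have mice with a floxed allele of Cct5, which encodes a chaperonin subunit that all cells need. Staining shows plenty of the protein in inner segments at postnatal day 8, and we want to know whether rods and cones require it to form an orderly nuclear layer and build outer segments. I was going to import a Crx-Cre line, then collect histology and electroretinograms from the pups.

Request the 219-kb BAC-Crx-Cre line by name, and have the supplier confirm the construct. The 12-kb promoter Crx-Cre also recombines in the retinal pigment epithelium (RPE) and brain, which need Cct5 too. It could give you retinal whorls and sick, stunted pups that you would wrongly blame on photoreceptors. With the BAC driver, layering and growth can stay normal even when outer segments fail completely. The evidence comes from one gene pair, so first cross your line to a tdTomato reporter and confirm that photoreceptors are labeled and the RPE is not.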